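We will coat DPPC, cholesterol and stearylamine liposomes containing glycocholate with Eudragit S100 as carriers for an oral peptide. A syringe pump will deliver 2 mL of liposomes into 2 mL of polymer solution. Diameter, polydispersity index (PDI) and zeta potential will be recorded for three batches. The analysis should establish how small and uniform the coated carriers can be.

A result from slow feeding alone would understate what this formulation can achieve. Rates of 5 to 50 µL/s give similar particles, whereas rapid addition lowers both diameter and PDI. We will therefore deliver the 2 mL in 8 seconds (250 µL/s) into excess S100, at 2.5 mg/mL and 1000 rpm. Zeta potential will serve only to confirm coating. If aggregation persists, we will test lower and higher polymer concentrations, since a shortage causes clumping but extra does not always help. We will judge the formulation by the diameter and PDI of the rapidly fed batches.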